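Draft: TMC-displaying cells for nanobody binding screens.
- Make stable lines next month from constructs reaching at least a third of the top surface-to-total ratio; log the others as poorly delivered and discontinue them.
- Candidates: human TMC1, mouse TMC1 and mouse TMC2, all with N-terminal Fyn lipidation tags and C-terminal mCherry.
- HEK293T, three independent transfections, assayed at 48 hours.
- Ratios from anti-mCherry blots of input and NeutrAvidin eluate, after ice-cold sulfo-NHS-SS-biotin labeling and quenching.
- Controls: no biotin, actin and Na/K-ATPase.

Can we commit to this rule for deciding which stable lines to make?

All three constructs carry mCherry, so antibody recognition should be comparable, and dividing eluate by input largely cancels differences in expression and transfer. Cold labeling limits endocytosis, actin reveals leaky cells, and the no-biotin sample reveals sticking to the beads. I am reasonably comfortable on those points.

Getting into the eluate, though, requires both reaching the surface and presenting an amine that can be labeled and captured. These are three different sequences. Their lipidated N termini should be cytoplasmic, leaving extracellular lysines to do the work, and the number and accessibility of those need not match, particularly between TMC1 and TMC2. Na/K-ATPase shows that the chemistry worked on Na/K-ATPase, without calibrating it for any TMC.

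One biotin can suffice for capture, so the difference might be small if all three have several exposed lysines and labeling approaches saturation. Nothing here establishes that. With short or shielded loops, a threefold difference in capture at equal delivery seems plausible, and that is the whole margin of the rule. Three transfections would reproduce the bias, and counting lysines would not settle their accessibility. A surface poor in reactive lysines could still bind nanobodies well, so the risk is discontinuing a useful target under a wrong explanation.

Looking for an mCherry rim would not resolve this, since protein in cortical ER, or held against the inner leaflet by its Fyn anchor, could look delivered while displaying nothing. I need a measure of outside exposure that does not depend on lysines.

I would not commit to the discard rule. Constructs that pass, with signal clearly above the controls, can go forward. If any falls short, I would put the same small epitope into a corresponding extracellular loop of it and the leader, then compare staining of intact cells relative to mCherry by flow cytometry. If it reaches a third of the leader, make its stable line from the original construct. If it is low by both methods, discontinue it. If even the leader fails to stain, the insertion is uninformative, and the candidate stays banked as unresolved.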